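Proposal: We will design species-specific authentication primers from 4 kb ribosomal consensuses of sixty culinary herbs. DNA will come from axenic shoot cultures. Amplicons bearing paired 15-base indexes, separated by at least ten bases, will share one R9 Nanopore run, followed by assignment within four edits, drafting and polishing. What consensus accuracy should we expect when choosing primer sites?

Review: Fungal co-amplification would ordinarily worry me, but axenic shoots remove that concern.

Less secure is the reliance on a vote to clean up after permissive sorting. Voting suppresses scattered errors among copies of one original. Copies of a different original disagree systematically, and generous matching of corrupted labels lets them in.

Your basil reads may thus include sage, despite the index spacing. Expect something like 2% mean error, or 80 errors per amplicon, probably because of that mixture. This is a rough guide, and some specimens may escape, but you could design primers against differences that no herb possesses.

Allow only two edits and insist on both indexes, which should bring error near 0.2%. You may keep only about a third as many reads, so enlarge the sequencing effort until each herb has 100 or more after filtering, and accept none below 30. Before ordering primers, build consensuses from random subsets of a few well-covered herbs, and confirm against independent references that further depth no longer helps.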